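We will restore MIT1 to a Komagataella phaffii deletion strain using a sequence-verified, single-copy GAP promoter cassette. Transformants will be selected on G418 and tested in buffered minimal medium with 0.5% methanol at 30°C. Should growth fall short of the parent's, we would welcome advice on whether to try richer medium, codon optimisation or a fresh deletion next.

All three fallbacks leave an inducible regulator under constitutive control. Such a substitute must match the original at its induced height, and being strong in ordinary medium is no assurance of that. MIT1 is sharply induced by methanol, while GAP output can decline, so the applicants risk hunting for a secondary mutation when their cells simply lack activator.

Slow growth and reduced AOX1 and DAS expression are the expected result of one GAP-driven copy. The next step should be a dosage series of one, two and possibly three verified copies, beside a native-promoter complement. Measure activator and target transcripts against ACT1 before transfer and hourly for four hours, then follow growth and formaldehyde over several days. Adopt the lowest dosage matching the control on both, probably two copies. That strain will still respond abnormally to methanol concentration, so any aim involving this response requires the native promoter.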